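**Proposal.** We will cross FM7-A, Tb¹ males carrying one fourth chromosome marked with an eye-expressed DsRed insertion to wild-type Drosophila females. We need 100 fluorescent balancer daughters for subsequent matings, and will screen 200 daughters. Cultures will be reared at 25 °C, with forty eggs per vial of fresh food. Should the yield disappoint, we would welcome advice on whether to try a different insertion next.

**Review.** Crowding is the first thing most readers would blame for a missing class, but forty eggs per vial is comfortably low.

My concern is that the arithmetic takes a long-established tool to be structurally just what its name implies. Such stocks can hold pieces of their genome in unexpected places, and the consequences get attributed to whatever is being tested. The wheat deletion line 1AL6 still has markers from its supposedly absent segment, possibly relocated to another chromosome, and those markers get mapped to the wrong place.

Here the trusted tool is the balancer. Fluorescent daughters are likely to run short, and you would discard a good insertion for another with the same problem.

FM7-A is known to be an X;4 translocation. The essential X tip and rDNA are joined to an unmarked fourth, so the fathers must carry that chromosome opposite DsRed. Daughters inheriting DsRed normally go without it and have only one X tip. Nor can you improve the yield with homozygous DsRed fathers, because they die.

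Keep the insertion and budget provisionally for 300 daughters. That assumes half-normal survival, which is a rough figure, and equal transmission, which is unmeasured, so you may need many more. Measure the fluorescent fraction among daughters in a pilot, and divide 100 by its lower confidence limit. If the total is impractical, remake the fathers with FM7c and two marked fourths.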